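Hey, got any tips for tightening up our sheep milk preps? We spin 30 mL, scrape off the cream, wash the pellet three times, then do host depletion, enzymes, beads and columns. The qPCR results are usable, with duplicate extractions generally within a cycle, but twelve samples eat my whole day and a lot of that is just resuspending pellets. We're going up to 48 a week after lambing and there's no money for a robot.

I'd go after the pellets and washes, since sheep milk's casein makes stubborn pellets and your reproducibility is already fine.

- Try adding 2 mL of 0.5 M EDTA (pH 8.0) and 1.3 mL TE per 30 mL before spinning. This stops casein compacting in cow's milk, though sheep milk may need more.
- Otherwise, try 2% trisodium citrate for the first wash, with ten minutes on a shaker, so the casein loosens without pipetting. Follow either with one PBS wash, as leftover EDTA or citrate can inhibit the depletion DNase.
- Loosen pellets in a small volume first, then move to 2 mL tubes for quick spins and batch vortexing.
- Add buffers with a repeater pipette.
- Freeze pellets after depletion and DNase inactivation, then run lysis and columns in two batches of 24, each with a blank.

Before lambing, compare old and new methods on six split milks. Switch if bacterial Cts match or improve and host depletion holds. Early EDTA may lower Cts, so don't mix methods within a study.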